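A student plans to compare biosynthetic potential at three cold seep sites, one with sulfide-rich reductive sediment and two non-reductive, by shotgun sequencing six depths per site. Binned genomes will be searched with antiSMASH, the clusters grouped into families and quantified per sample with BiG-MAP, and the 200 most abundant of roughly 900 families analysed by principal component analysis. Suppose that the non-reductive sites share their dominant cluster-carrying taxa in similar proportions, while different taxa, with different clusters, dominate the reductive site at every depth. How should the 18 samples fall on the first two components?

It helps to follow a cluster from the sediment to its place in the table. Its DNA must be extracted, assembled, binned and recognised by antiSMASH. Tough cells, rare organisms and repetitive clusters are lost disproportionately along the way, and unbinned contigs are left behind. To erase your contrast, those losses would have to remove most of the clusters that distinguish the dominant taxa. That is unlikely, since abundant organisms generally have the best coverage, and even fragmented clusters can recruit reads.

The surviving clusters are then merged into families, and reads are mapped to representatives. Related clusters from different taxa could end up in one family, blurring the difference. However, you have different taxa carrying different clusters, and sharing a broad product class is not enough to merge them. With all samples mapped to one catalogue and normalised for sequencing depth, the contrast should reach the table intact.

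Finally, about 700 families are discarded. Could that manufacture the separation? The filter uses abundance without reference to site, and it retains the families that supply most of the variance in an unscaled analysis. The rare ones would need a strong, coordinated pattern of their own to overturn it. They might add depth structure or distinguish the two similar sites, particularly after scaling, but the difference among dominant taxa is already real. Rerunning with all families is an easy check.

You should expect the first component to separate the six reductive samples from the twelve non-reductive ones, with the two non-reductive sites overlapping. The second will probably reflect depth or other variation within sites, and may spread the reductive samples considerably. The loadings should point to families from the contrasting dominant taxa. This shows a difference in abundant biosynthetic potential, although one reductive site cannot establish sulfide as its cause.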